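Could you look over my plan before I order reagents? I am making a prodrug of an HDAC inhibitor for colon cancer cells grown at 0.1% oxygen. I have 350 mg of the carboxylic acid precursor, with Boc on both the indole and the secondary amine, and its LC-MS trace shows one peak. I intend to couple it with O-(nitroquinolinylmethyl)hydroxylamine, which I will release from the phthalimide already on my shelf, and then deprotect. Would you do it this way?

The success of this coupling depends on whether the substituted hydroxylamine survives long enough to be acylated, and that varies with the masking group. The 1-methyl-2-nitroimidazol-5-ylmethyl reagent is unstable enough that one makes the protected hydroxamic acid and alkylates it instead. Yours is the nitroquinolinylmethyl reagent, which is a serviceable coupling partner, so I would keep your plan. It also guarantees attachment through oxygen and spares you from handling sodium hydride in DMF.

Cleave the phthalimide with hydrazine, remove the phthalhydrazide, and check the liberated alkoxyamine by proton NMR. Take about 30 mg of your acid and couple it using PyBOP and triethylamine in THF, watching its consumption by LC-MS. Something in the region of 60–90% is a reasonable expectation. If that portion behaves, commit the remainder.

Next, take off both Boc groups with trifluoroacetic acid and triisopropylsilane in dichloromethane, allowing about an hour, and purify by reversed-phase HPLC. Before dosing cells, look specifically for the parent inhibitor in the analytical trace. Even a little will act in your oxygenated controls and make the prodrug seem less selective.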